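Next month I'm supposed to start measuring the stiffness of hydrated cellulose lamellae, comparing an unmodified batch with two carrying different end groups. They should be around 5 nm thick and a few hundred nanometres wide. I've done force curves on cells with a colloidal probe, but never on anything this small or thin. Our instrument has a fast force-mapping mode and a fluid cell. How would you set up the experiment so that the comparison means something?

I'd use fast force mapping with a sharp tip and aim for relative stiffness under identical conditions. At 5 nm, the substrate contributes heavily, so any modulus is only apparent, and a thinner lamella will look stiffer.

- Use fresh mica, since on graphite such lamellae can appear soft and rounded despite a plausible height. Try adsorbing a dilute suspension for 10 to 20 minutes, then rinse and keep it wet. If too little sticks, spread 60 µL at 4 mg/mL on 1 cm², air-dry for 16 hours, rinse and rehydrate, or try aminosilane-treated mica. Drying might alter stiffness, so prepare all three batches alike and report how. End groups may also change how lamellae sit, so check each batch for flat, crisp outlines.
- Use one buffer with around 100 mM salt, so that charged end groups don't masquerade as softness through long-range repulsion. Allow 30 minutes for drift to settle.
- Start with a cantilever near 1 N/m and a tip radius of 5 to 10 nm. Calibrate sensitivity on bare mica in liquid and the spring constant thermally. Go stiffer if the lamellae are indistinguishable from mica.
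- Try 0.2 to 2 nN, then fix a force giving about 0.5 to 1 nm indentation. Keep the rate constant, save the raw curves and rescan for damage.
- Analyse only the centres of flat, single lamellae, recording each thickness. Fit with a bonded thin-film correction, since plain Hertz will overestimate the modulus.
- Measure all three batches with the same tip, varying the order and returning to the first to catch wear or contamination. Aim for 15 to 20 lamellae per batch on each of three days, with fresh depositions. Treat depositions, rather than pixels, as replicates.

Spend the first session comparing two depositions of the unmodified batch, which shows the smallest difference you can believe. Check chain length and crystal form across batches too, since either could explain an apparent end-group effect.

If the curves still look like mica, report a lower bound. Contact resonance AFM can suit stiffer material, although it is harder in liquid. Bending lamellae over pores around 100 nm wide avoids the underlying support, but probes mainly in-plane stiffness and needs accurate thicknesses.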